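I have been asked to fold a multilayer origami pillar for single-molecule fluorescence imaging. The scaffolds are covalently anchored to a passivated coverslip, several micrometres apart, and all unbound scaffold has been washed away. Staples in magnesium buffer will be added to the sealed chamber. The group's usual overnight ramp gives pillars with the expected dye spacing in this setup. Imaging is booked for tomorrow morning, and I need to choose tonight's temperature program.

Before I reuse a long ramp, I should ask what the extra hours might cost. In an ordinary tube, origami can finish folding within a few hours over a narrow temperature range. The finished objects then drift about in warm buffer, where they appear to join into multimers and aggregates. If I wanted monomers from such a tube, I would locate the folding window by light scattering, hold only there and cool quickly.

That damage requires two structures to meet. My scaffolds are fixed micrometres apart, far beyond each other's reach, and there is no free scaffold to make a pillar that could wander over. Only staples are mobile. A pillar that finishes early will simply wait in place, so shortening the ramp has no multimers to prevent. It would not move tomorrow's booking forward either.

I will run the usual overnight program, make sure the chamber is sealed against evaporation, and rinse out the excess staples in the morning. Then I will check the dye spacing as we always do.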